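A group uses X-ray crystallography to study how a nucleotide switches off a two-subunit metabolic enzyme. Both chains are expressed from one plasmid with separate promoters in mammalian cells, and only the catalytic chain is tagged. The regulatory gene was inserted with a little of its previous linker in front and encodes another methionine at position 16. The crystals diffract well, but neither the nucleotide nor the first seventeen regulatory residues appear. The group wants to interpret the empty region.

Electron density shows only atoms that are both present and ordered, so an absent terminus and a mobile one look alike. To separate them, follow the sample from gene to crystal.

1. Sequencing verifies the gene, but not where translation begins. Inherited upstream bases may favor a later methionine, although direct evidence is thin and many leaders are harmless.
2. Starting at position n removes about 0.11 × (n − 1) kDa. Here that is 1.65 kDa, easily overlooked without a reference lane.
3. Purification and crystallization accept any regulator that assembles and packs. A shortened form can therefore dominate good crystals while lacking its nucleotide response.

The remedy follows from these steps. Eliminate the suspected cause by recloning with just a Kozak element between cloning site and gene, preserving residue two. Supply the missing reference by expressing a chain that starts at 16. Sequence both inserts with their flanks, then run the purified complexes beside the crystallized material, resolving 1–2 kDa. Compare nucleotide inhibition too, including the catalytic chain alone. Consider mobility only when the regulator runs as one band above the reference, using mass spectrometry if uncertain.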